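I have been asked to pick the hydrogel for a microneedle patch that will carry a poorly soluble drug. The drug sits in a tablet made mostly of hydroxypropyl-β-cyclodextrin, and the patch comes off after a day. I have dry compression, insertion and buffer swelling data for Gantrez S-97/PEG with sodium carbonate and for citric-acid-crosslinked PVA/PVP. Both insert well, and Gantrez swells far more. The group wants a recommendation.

That tablet will bathe the needles in concentrated cyclodextrin, which none of my measurements involved. Under such reservoirs, Gantrez/PEG can leave its tips in skin by 24 hours despite good dry strength. Its extra swelling does not promise better delivery either. PVA/PVP tolerates these tablets, so it is my starting choice.

The evidence is limited and qualitative, so I need to check the pairing myself. I will keep each gel in skin for the whole day under the real tablet, alongside matched tablets with glucose replacing cyclodextrin. Glucose resembles the subunits but forms no inclusion complexes. Before wiping anything, I will examine arrays and skin under magnification, matching material in the pores to shortened needles. For each replicate, percentage tip loss is 100 × needles missing tips / needles originally present.

Loss only under cyclodextrin means I should change the gel. Loss under glucose too sends me back to curing, swelling or handling. I will compare permeation only among pairings that come out whole.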